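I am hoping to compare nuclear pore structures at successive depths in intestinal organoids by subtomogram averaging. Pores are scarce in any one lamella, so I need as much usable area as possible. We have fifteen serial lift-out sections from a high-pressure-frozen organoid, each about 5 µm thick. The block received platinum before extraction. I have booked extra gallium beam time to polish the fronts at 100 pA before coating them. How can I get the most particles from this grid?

What stands out is that your platinum went on before the sections were cut. Their tops are therefore bare, and that is where your polishing beam will land. Unevenness there is thought to become furrows in the front, which the later coating follows. Dropping to 100 pA does not adequately prevent this. The resulting curtains, bands of uneven thickness, cost you imaging area and can hamper pore alignment.

Begin instead by facing the grid toward the gas injector and giving the tops about 20 seconds of organometallic platinum. With the grid square to the ion beam, polish the fronts through this cap using a cleaning cross-section at 30 kV and 1 nA. Should furrows remain, examine the cap before turning the current down. Now tilt back to about 10°, coat the fronts for about a minute, and thin progressively to 150–200 nm.

Reports from other groups are mixed, and organoids may behave differently. Take your least valuable section to cryo-TEM first, and see whether its platinum border is intact and its thickness even.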